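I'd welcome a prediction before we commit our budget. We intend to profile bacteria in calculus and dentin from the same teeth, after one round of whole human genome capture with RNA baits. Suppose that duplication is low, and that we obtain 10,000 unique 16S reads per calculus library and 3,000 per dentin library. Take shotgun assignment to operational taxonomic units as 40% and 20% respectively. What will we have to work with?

People usually ask first about duplicates after capture, but you have counted unique reads, so those are already dealt with.

The weaker link is the assumption that something provisionally recognised is as likely to be confirmed after extra processing as it was before. Recognition and confirmation apply different standards, so one can hold steady as the other slips, and by different amounts in different materials.

For you, recognition is a 16S database hit and confirmation is assignment to a taxonomic unit. Your shotgun rates suggest 4,000 assigned reads for calculus and 600 for dentin. Both are likely to be optimistic, and you could pay for a tissue comparison in which one side is too sparse to use.

In calculus, this capture can roughly halve assignment without lowering the 16S proportion. Low human content and longer human fragments are no protection, and the cause remains unknown. Plan on about 2,000 assigned reads, which should give phylum proportions similar to shotgun. Dentin fares worse, keeping about 0.15 to 0.3 of its shotgun rate, so expect only 90 to 180 reads, probably too few to profile.

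These factors have a narrow evidence base. Sequence several libraries of each tissue before and after capture, analyse them identically and recalculate. If you want 4,000 assigned calculus reads, allow twice the depth, provided that duplication stays low.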